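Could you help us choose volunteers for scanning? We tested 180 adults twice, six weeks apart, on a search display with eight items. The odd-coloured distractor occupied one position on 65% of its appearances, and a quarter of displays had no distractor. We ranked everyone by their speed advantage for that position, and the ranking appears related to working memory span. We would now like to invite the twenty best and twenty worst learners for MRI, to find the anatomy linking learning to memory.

Hold the invitations until we know what the ranking reflects. People who are strongly captured by a distractor have more slowing to eliminate, so your best learners may largely be your most distractible volunteers. The scans would inherit that ambiguity. Here is my plan.

**Bring back the displays without distractors.** Using correct-trial means, define suppression S as rare-position RT minus frequent-position RT. Define capture C as rare-position RT minus distractor-absent RT. Let Y be span.

**Find out whether the ordering is repeatable.** Estimate reliability for S, C and Y over thousands of random half-splits, made within conditions, applying 2r/(1+r). Then plot odd against even trials and first against second visits. Decide now to flag anyone whose squared robust distance, from the minimum covariance determinant, exceeds 13.8. Give split-half and retest figures both including and excluding those people. Their scores may be real, but a handful can make a ranking look stable when everyone else's order is mostly noise.

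**Hold capture constant.** The quantity we need is

(rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

I would obtain it from every posterior draw of a hierarchical model containing the three conditions and span, with correlated participant effects. A simpler route is to build S and C from nonoverlapping rare-position trials, which avoids shared error, although noise in C will leave some confounding. Report the unadjusted and adjusted correlations with intervals, then rerun both without the flagged volunteers.

**Decide about scanning.** Proceed on the learning hypothesis only if the memory link withstands both checks, and select on model estimates of suppression adjusted for capture. If adjustment erases the link, we cannot tell learning apart from distractibility. If S has almost no reliability, do not form groups. Nor should you conclude that memory is unrelated, since the expected correlation cannot exceed √(reliability of S × reliability of Y).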